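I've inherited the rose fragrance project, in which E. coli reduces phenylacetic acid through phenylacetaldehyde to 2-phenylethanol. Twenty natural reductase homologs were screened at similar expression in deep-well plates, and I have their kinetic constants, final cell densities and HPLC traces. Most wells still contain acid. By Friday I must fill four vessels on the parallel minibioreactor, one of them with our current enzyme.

That acid makes me want speed, but it could be reoxidized aldehyde. Fed vessels can carry more flux than wells, so an enzyme that looks fine in plates might poison its host there, letting a much slower one win.

I'll shortlist homologs that roughly match our current growth and titer, whatever acid remains. Then I'll calculate kcat × S/(Km + S) across likely substrate levels S and load the slowest, the top producer and one in the biggest remaining rate gap. The slow pick is a lightly supported bet, which I'll check against biomass, product and aldehyde time courses.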